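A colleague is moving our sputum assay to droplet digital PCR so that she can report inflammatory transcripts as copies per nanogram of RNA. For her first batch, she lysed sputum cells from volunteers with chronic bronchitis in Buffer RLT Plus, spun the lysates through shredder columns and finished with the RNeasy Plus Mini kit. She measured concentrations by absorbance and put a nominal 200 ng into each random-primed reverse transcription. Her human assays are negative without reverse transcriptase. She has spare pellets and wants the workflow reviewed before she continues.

The extraction should change, because those nanograms may include substantial bacterial DNA. Tough sputum bacteria probably survive the buffer and the shredder, and the gDNA eliminator column can only remove DNA that has been released. Leftover DNA inflates absorbance, so even a perfect droplet count is divided by the wrong mass. It may also compete for reverse transcription reagents. Her human controls cannot detect it.

Adding DNase is a poor repair, since clearance can take many rounds and damages RNA. She should break the bacteria before the column.

1. Divide the cells into aliquots of about one million, validating any larger load separately.
2. Add 350–600 µL of RLT Plus, allowing for liquid that the beads will retain.
3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the decisive step, and 3 mm glass beads do it incompletely.
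4. Centrifuge at 12,000 × g for 1 minute.
5. Pass the supernatant through the gDNA eliminator column and purify RNA from the flow-through without DNase. For degraded samples, consider the total RNA variant, which keeps fragments under 200 nucleotides.

She should keep this kit, because beads paired with TRIzol, Direct-zol or NucleoSpin TriPep can still leave DNA.

The supporting evidence is limited to stable COPD sputum, so she should split a few samples and extract them with and without beads. She should then run endpoint PCR with universal bacterial primers on RNA that has not been reverse transcribed, looking for the band to disappear with beads. The polymerase needs a no-template test first, as some enzymes carry bacterial DNA.

Bacterial RNA will remain, contributing to absorbance and confounding integrity numbers. To judge quality, she can run RT-qPCR on regions of about 75 and 400 bp from one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). With comparable efficiencies, a larger gap means more degradation.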